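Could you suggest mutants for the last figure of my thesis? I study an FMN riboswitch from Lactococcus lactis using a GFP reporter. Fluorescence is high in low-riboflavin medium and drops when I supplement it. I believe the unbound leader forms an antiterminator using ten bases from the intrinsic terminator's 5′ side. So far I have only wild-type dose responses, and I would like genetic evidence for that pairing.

Most people would begin by inverting all ten terminator pairs, expecting to remove the competing helix and get permanently dark cells. The risk is that they get permanently bright ones. A stem with the same pairing, GC content and U-tract can terminate poorly after only four inversions at its loop end, and folding software cannot certify it as safe.

I would plan the figure around finding a change large enough to defeat the antiterminator but small enough to spare the terminator.

Start by marking the ten shared positions on the hairpin. From the loop side, invert the first pair, then the first two, then the first three, and continue. Build a second set from the other side, which may tolerate more. Clone the small changes first and leave no gaps, as the useful range may span just two or three inversions. These numbers are not established across terminators, so you need to measure your own range.

To do that, make a shortened reporter for wild type and for every mutant, deleting the aptamer together with the antiterminator's upstream strand. Don't economize here. U-tract mutants won't do instead, because they can't tell you why a particular variant is bright.

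Assay the complete leaders with low and high riboflavin, and run the shortened reporters beside them. Include reporter-free cells (B) and a matched reporter lacking any terminator (C). For a shortened reporter with fluorescence F, readthrough is (F − B)/(C − B). Accept hairpins whose departure from wild type is small, judged against replicate noise and the switch's range.

Plot each mutant next to its shortened version. Darkness in both media with sound termination supports your pairing. Brightness with poor termination reflects hairpin damage and doesn't count against it. Brightness with sound termination points toward an unplanned upstream fold.

Rest the claim on the smallest dark mutants, checking for agreement between the sets. If none passes, move to upstream-strand positions that the FMN aptamer doesn't need.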